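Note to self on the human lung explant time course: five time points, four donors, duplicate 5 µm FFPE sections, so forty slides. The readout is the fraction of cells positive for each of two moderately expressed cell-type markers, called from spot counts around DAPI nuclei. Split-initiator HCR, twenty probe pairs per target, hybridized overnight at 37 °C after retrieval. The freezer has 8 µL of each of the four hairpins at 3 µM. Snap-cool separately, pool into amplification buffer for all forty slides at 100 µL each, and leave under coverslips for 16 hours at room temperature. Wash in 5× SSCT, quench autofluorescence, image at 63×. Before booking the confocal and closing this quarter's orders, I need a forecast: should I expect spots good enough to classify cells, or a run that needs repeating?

Your forty slides need 4 mL, so 8 µL of each 3 µM hairpin gives 6 nM, a tenth of the usual 60 nM. That looks like a reason to reorder, but the usual overnight incubation at 60 nM is designed to grow long, bright polymers, including in thick specimens. You want countable dots in 5 µm sections, for which amplification at 60 nM is typically cut to about 45 to 90 minutes.

If growth scales roughly with concentration multiplied by time, your 16 hours at 6 nM corresponds to 96 minutes at 60 nM. That scaling is approximate, but it puts you close to normal spot-counting conditions, and diffusion through so thin a section should cost little time.

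Could you run out of hairpin, though? Each slide receives 0.6 pmol of each, or about 360 billion molecules. Assuming 100,000 cells averaging 50 accessible transcripts, with all twenty pairs bound, there would be 100 million initiators. That leaves about 3,600 of each hairpin per initiator, well above the hundreds in a typical long polymer, so depletion is unlikely to limit you.

The tissue is the other departure from ideal conditions. FFPE processing fragments and crosslinks RNA, and lung has bright elastin, red cells and macrophages. However, short probe pairs tolerate fragmentation, twenty pairs provide some redundancy, and you already include retrieval and quenching. With moderately expressed cell-type markers, you can also miss some transcripts and still separate positive from negative cells. Poor preservation in one donor remains a risk, but nothing you describe points to it, and more hairpin would not restore lost RNA.

Expect spots good enough to classify cells. I'd put that at roughly 75 to 80 percent, with much of the doubt coming from the tissue. Since the full batch uses all your stock, run one duplicate from each donor first at the same 6 nM, quench included, snap-cooling only their share. Book the confocal, and don't budget for a repeat.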